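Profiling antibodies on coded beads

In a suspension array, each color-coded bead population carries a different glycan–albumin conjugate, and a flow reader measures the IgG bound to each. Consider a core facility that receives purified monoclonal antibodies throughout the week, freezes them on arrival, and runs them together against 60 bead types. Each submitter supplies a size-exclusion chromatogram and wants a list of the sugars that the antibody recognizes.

Most people would freeze the samples in plain buffer to avoid interference, and accept any with a single chromatographic peak. Yet unprotected freezing can give IgG new binding to a few conjugates with hardly any change in that peak. The damage lies in the antibody, so moving from slides to beads does not remove it.

Measure concentration on arrival and hold back an unfrozen portion. Then bring the stock to 0.2 M trehalose by adding 25 µL of 1 M solution per 100 µL. Alternatively, add 10 µL of 10% bovine serum albumin per 90 µL, remembering that albumin confounds absorbance, chromatography and labeling. Adjust the recorded concentration, freeze small aliquots rapidly, and use each once.

Let the beads themselves report sample quality. The evidence comes from few antibodies on one slide platform, so vulnerable beads must be identified locally. Compare a fresh protein-specific IgG with a portion repeatedly frozen in plain buffer, and flag beads that gain signal. Withhold assignments resting only on those beads until fresh antibody and an independent assay support them.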